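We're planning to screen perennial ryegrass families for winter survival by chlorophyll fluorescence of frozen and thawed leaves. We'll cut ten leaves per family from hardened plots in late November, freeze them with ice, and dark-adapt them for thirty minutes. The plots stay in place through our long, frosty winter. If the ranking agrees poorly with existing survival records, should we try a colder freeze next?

I'd first vary what happens before the test. Cells arrive already shaped by their previous surroundings, and adjusting the assay may not undo that. With Haemophilus bacteria, erratic RNA measurements during starvation are remedied in the starter culture, by supplying more heme, probably because this builds reserves.

For you, the preparatory stage is the weather before cutting. Wheat and triticale leaves predict survival weakly when newly hardened, possibly because their membranes need natural frosts first. I suspect the same of ryegrass, in which case you might abandon a useful assay.

Keep the freezing programme, and collect undamaged leaves from the same plots in late winter, after weeks of frost but before new growth. Across family means, see whether reaction-centre density, trapping and electron transport per cross-section all correlate negatively with dissipation. In those cereals, mixed or positive signs suggest sampling was premature. Then compare both dates with your survival records. If timing is the trouble, the later ranking should agree better.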